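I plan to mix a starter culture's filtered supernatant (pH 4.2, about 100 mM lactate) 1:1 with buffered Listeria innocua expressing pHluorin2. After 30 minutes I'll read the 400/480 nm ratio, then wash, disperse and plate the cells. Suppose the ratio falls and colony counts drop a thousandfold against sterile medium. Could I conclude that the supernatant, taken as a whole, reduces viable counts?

The usual objection is that inhibitor carries over onto the agar, but your wash deals with that.

You are also putting a crude liquid onto a delicate reporter, whose response can be upset by anything else the liquid holds. Acidic, lactate-rich supernatant can dim pHluorin2 and remove both excitation peaks despite the buffer, sending the ratio either way. A claim about membranes would therefore need neutralised samples and a trough confirmed at 440 nm.

That may well happen in your wells, but it can only mislead a conclusion that rests on fluorescence. Yours rests on colonies, and any killing by acid or lactate belongs to the whole supernatant's effect. So yes, you could. Proceed as planned, and report the three-log reduction under those conditions.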